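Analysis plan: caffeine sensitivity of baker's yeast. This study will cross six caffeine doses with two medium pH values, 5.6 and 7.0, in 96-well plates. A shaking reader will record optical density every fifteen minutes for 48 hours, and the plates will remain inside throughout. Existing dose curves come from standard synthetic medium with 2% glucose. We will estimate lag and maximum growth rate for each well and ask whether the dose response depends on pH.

The usual approach is to buffer ammonium medium heavily, but this confounds pH with buffer inhibition. At pH 7, roughly 35 mM citrate-phosphate already prolongs lag greatly. Substituting urea for all the ammonium can also slow growth, and it raises pH.

We will therefore offset the two drifts by using ammonium sulfate and urea at 2.5 g/L each, which preserves growth and permits light buffering. The base will be 20 g/L glucose, drop-out supplement and 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate. Na₂HPO₄ and citric acid will be 11.6 and 4.2 mM for pH 5.6, and 16.5 and 1.8 mM for pH 7.0. Finished media will be adjusted with either buffer stock and filtered, never autoclaved.

Evidence for pH stability comes from flasks, so a pilot plate will check supernatant pH in spare wells at 0, 24 and 48 hours. It will also compare lag, rate and final density with ordinary unbuffered medium. We will then fit dose, pH and their interaction, reporting measured pH because a decline of up to about half a unit is expected.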